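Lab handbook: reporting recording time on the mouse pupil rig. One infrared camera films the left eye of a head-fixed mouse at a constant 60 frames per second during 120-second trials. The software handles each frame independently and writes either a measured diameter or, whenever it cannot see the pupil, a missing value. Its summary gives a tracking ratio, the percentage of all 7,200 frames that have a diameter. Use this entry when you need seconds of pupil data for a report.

1. Take this rig's ratio as coverage. Tracking ratios overstate coverage when software exempts blink-labeled time from loss, as SMI's BeGaze does, because long dropouts can then pass as blinks. Here every frame without a visible pupil lowers the figure, whether the mouse blinked or tracking failed, and the figure refers to the only eye being analyzed.

2. Multiply the ratio by 120 seconds. For example, 90% corresponds to 108 measured seconds. Counting the frames with diameters and dividing by 60 would give the identical answer, so a separate count is unnecessary.

3. Apply your project's usual cutoff directly to the ratio. Because all gaps are included, an 80% cutoff does ensure at least 96 seconds of measurements.

4. Check baselines and clean the traces as normal. A whole-trial percentage does not show where gaps fall, and cleaning removes further frames, so record the time left afterward as usable seconds.

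5. Report median and minimum durations, exclusions and the ratio's definition. The definition matters because other systems use the same name for a different quantity.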